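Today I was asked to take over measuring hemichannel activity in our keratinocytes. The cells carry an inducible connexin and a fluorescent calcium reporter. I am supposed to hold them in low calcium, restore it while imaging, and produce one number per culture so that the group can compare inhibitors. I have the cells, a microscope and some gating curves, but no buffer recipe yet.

The gating curves tempt me to remove as much calcium as possible. However, I will be integrating the whole cell's response, and most of that area comes from a slow wave after the entry spike, possibly through store release. Going down to 20 µM can erase that wave and much of my sensitivity.

I will therefore induce for about a day and give confluent cultures 15 minutes in 60 µM Ca2+ at room temperature. At one frame per second, I will record 20 seconds of baseline, ten minutes in 2 mM Ca2+, and a final response to 0.4 µM ionomycin, which should be clearly the tallest. My number is the integral of mean baseline-subtracted fluorescence between the two additions, divided by the peak ionomycin rise. It may be nonlinear in channel activity.

The cutoff is uncertain, so I need to try several starting concentrations on fresh cultures, with and without 100 µM flufenamic acid. I will keep whichever separates them best, checking that unblocked cells show the wave at 2–3 minutes.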